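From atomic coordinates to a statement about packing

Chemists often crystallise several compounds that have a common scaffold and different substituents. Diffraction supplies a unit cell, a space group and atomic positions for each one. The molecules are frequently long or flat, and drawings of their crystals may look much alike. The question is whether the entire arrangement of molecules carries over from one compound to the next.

A crystal is generated by repetition, so a subset of its molecules can be periodic too. Imagine two crystals in which alternate molecules correspond but the intervening ones differ. XPac, which seeks shared periodic arrangements, can report a 3-D construct with half the crystal unmatched. Its dissimilarity index, x, may be low because it describes only the matched half.

A finite cluster would expose those intervening neighbours, and Mercury's Crystal Packing Similarity tool compares exactly that. Yet 15 long or flat molecules, its default, can lie within one double layer and match however the double layers stack.

Since these weaknesses differ, the sound criterion is a construct containing all molecules plus a complete overlay of a cluster large enough to test stacking. The procedure follows.

1. Select corresponding core atoms in XPac, start at default tolerances, and examine any 3-D construct for skipped molecules.
2. Allow molecular differences in Mercury and compare at least 20 molecules, starting at 20% on distances and 20° on angles. Use 30 for very anisotropic shapes if computing resources allow.
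3. View the overlay and enlarge it until it extends beyond a double layer. Inspect borderline mismatches to judge the tolerances.
4. Record the matched count beside the root-mean-square deviation (RMSD), which likewise omits unmatched molecules.
5. Put the cells in a common setting and investigate any doubled axis.
6. If both tests pass, report isostructurality with x, the count, RMSD, atoms and tolerances. With XPac alone, report a shared 3-D construct. If they conflict, explain what is shared and what differs.
7. Repeat for each pair, since the layer A shares with B need not be the one B shares with C. Similar substituents guarantee nothing.

How often either test misleads is not established, and many matches may survive inspection. The range of 20 to 30 is a guide, and compact molecules may need fewer, so let your own overlay decide.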